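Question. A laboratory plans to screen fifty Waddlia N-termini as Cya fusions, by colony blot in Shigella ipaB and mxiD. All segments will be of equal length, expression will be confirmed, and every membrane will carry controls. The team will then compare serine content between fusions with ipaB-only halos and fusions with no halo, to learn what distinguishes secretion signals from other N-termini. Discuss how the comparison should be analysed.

Model answer. The comparison group consists of whatever a test fails to flag. Unless that test is known to catch nearly everything, such a group is a mixture of true negatives and missed positives. Mixing can dilute a real difference, or produce one that reflects only ease of detection.

Here the halo-free group may contain many real signals, because expressed fusions can be secreted in liquid culture without showing it on plates. The team could wrongly dismiss serine content as irrelevant. Since the basis of the misses is unknown, they also cannot be assumed to be random, and any association might describe halo formation and not secretion.

The groups must therefore be established before any statistics are run. Every halo-negative fusion should be grown in liquid in both strains, and exponential cultures separated for Cya immunoblotting, with supernatants concentrated about 25-fold. Each needs a lysis control, cAMP receptor protein, and a secretion control, IpaD.

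Band presence alone would misclassify very abundant fusions that shed a trace. A better measure is the secreted fraction, (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities, and c is the ratio of culture volumes that those lanes represent. As no threshold is validated, known positive and negative fusions provide the scale. Clear ipaB-specific secretors join the signal group, ambiguous cases are excluded, and serine content is then compared.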